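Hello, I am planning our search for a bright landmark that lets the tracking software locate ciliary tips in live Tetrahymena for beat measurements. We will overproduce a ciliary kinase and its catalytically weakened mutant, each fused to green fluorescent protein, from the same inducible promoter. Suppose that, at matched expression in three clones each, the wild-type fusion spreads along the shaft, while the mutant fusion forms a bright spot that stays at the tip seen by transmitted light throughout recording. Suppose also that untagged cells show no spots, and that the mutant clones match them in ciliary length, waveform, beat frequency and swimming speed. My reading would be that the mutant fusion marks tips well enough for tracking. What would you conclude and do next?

I need to decide whether this spot reports the position of a normally beating tip. That is a narrower question than where the native kinase lives or what it does, so I should judge the evidence against that purpose.

My first doubt is that a weakened kinase, overproduced, could interfere with the native enzyme. I know that several ciliary kinases regulate length, so a marker that changes its own cilium is plausible. But the mutant clones match untagged cells in length, waveform, beat frequency and swimming speed. Those are the very properties that would have to change to spoil beat measurements, so this objection fails.

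Could the spot be autofluorescence or an accident of one transformant? Untagged cells have no spots, and three clones agree. Could it simply reflect more protein in the mutant? Expression is matched, and the wild-type fusion spreads along the shaft. Even if overproduction contributes to the accumulation, that would not make it a worse landmark.

Might I be looking at a moving transport particle, or at a deposit that drifts away from the end? Either would give the software false motion. However, the spot stays at the tip identified independently by transmitted light throughout recording. That directly tests the property I need, and it also shows that the signal lasts for a recording in live cells.

The difference from wild type still tempts me to explain it. Perhaps kinase activity normally releases the protein from the tip, or perhaps the mutation changes its binding. These observations do not distinguish those ideas, and they do not establish that the native kinase concentrates there. Yet tracking would work equally well under either explanation, so resolving the mechanism would not change my choice.

Taking the supposed results as given, I am confident that the proposed reading is right and that the mutant fusion marks tips well enough. My next step is to use these clones, with the induction and imaging conditions already tested, to track tips and collect the beat measurements.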